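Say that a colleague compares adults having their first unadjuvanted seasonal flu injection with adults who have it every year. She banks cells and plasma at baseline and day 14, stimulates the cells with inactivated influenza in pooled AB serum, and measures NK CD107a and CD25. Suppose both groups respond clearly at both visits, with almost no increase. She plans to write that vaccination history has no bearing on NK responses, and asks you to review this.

Her conclusion doesn't follow. Pooled adult serum supports both responses before vaccination, and with serum unchanged, little increase is expected. To compare cellular effects, she should measure each group's IFN-γ change in one serum lot, stratified by cytomegalovirus status. To compare antibody effects, she should read CD107a using baseline and day 14 plasma on the same baseline cells, within one vaccine type. As results vary between labs, she should first pilot both on several donors with an IgG-depleted serum control, then compare first-time and repeat recipients on those two measures.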